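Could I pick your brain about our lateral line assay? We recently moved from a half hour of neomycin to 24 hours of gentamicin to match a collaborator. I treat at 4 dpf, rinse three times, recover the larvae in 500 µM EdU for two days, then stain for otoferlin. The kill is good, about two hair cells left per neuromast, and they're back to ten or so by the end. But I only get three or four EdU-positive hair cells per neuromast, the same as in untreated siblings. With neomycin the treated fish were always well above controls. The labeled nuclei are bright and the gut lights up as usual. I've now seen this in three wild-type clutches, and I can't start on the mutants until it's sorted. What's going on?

Most likely your EdU starts too late. Gentamicin kills many hair cells within hours, so progenitors can finish S phase during the 24-hour treatment and produce unlabeled replacements, while controls gain labeled cells through normal growth. With brief neomycin, that burst of division comes after washout. Bright nuclei and gut show that the labeling works.

- Add 500 µM EdU with the gentamicin for the 24 hours, then rinse and recover in plain medium for 48 hours. Run your current schedule, EdU across both periods and neomycin alongside, each with untreated siblings given matching EdU. A rise well above controls with the earlier EdU confirms the timing.
- If that doesn't help, immature hair cells may be surviving and maturing without division, which is more likely at 4 dpf. Treat at 5 dpf instead.

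Fix a few larvae at washout to check that EdU hasn't altered the kill and whether supporting cells are already labeled. If neither change works, start the mutants on neomycin, since that assay is already validated.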